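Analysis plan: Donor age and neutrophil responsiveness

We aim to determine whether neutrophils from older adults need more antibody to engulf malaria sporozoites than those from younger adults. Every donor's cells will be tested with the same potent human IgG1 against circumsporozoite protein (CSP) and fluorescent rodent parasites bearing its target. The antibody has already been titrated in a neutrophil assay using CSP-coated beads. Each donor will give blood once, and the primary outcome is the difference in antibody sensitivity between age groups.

Live sporozoites can be engulfed efficiently at a few ng/mL of an antibody that needs roughly 1 µg/mL to give clear bead uptake. Doses taken from the bead curve could therefore saturate both age groups and conceal a real difference in sensitivity. They could also damage parasites independently of the donor's cells.

Before enrollment, we will pilot 125, 25, 5, 1, 0.2 and 0.04 ng/mL, with the highest dose lying near the point where bead activity vanishes. The pilot is necessary because evidence for this window is sparse and its midpoint is unknown. We will lower the window if uptake is high throughout relative to antibody-free wells, or extend it upward with viability checks if the response has not leveled off. Final doses will cluster around the midpoint while retaining both ends of the curve.

All wells will contain 10,000 salivary gland sporozoites and 10,000 neutrophils in a fixed volume, because antibody depletion could otherwise mimic donor variation. An Fc-silent variant will test Fc dependence. Each run will include both age groups, and we will compare donor log EC50 values with adjustment for run.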